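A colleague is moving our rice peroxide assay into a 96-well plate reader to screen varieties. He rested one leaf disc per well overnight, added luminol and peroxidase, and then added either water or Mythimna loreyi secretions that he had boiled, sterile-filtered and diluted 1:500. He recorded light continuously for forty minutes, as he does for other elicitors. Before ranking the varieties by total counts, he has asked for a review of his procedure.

These counts cannot yet support a ranking. The secretions suppress luminol emission even at his dilution, so a dark well could contain a responding disc. Boiling and filtration probably leave the apparently small inhibitor in place, and a weaker dose would also elicit less.

The main change is to dialyze fresh, unheated, centrifuged secretions with a 3.5 kDa membrane. An overnight run with several changes of cold water is a reasonable start. He should use the retained material at 1:100, which for a 200 µL well means 2 µL multiplied by the factor by which the sample swelled. He should also record a baseline, keep his water controls, and extend the measurement to about five hours.

Support for this approach comes from discrete tube readings, so he must validate it on his plates. Disc-free wells should contain water, crude or dialyzed secretions, with and without 2 µM H2O2. If the spike adds much less light with dialyzed material than with water, further dialysis is needed. Once he confirms that discs respond, he can rank their sensitivity to the high-molecular-weight fraction.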